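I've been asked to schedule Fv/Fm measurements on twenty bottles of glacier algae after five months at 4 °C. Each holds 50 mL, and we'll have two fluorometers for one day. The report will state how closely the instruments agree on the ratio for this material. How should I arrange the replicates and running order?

An early indicator in long-stored material gives me pause, since it can persist when later steps fail. Hormone-deficient fly larvae fed cholesterol can moult once, seem rescued, and develop no further. Similarly, stored algae can show 0.5 without measurable electron transport, so claiming activity takes a light curve.

But that error needs an inference from ratio to function, and my report concerns agreement on the ratio itself. Idle cells wouldn't invalidate the comparison.

I'll simply take duplicate aliquots per bottle for each instrument, dark-adapt them all for ten minutes, and alternate which instrument goes first. Then I'll report the mean and spread of the twenty paired differences in Fv/Fm.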